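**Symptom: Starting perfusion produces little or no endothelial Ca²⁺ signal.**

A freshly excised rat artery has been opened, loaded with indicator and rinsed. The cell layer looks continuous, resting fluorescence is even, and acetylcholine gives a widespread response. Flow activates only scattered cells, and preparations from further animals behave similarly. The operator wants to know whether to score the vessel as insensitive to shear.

**Possible cause:** The euthanasia drug may have suppressed flow signalling. Pentoject, a pentobarbital formulation, can do this while sparing the response to applied acetylcholine. Euthatal apparently does not, so the generic name is no guide. Washing does not clear the effect.

**Action:**

1. Confirm that saline crosses the tissue at about 2–2.5 dyn/cm². Use shear = 6ηQ/(wh²), entering viscosity η in poise, flow Q in cm³/s, and channel width w and gap over the cells h in cm.
2. Look up how the animals died, including any drug's brand, manufacturer, batch and excipients.
3. Repeat with tissue taken after approved CO₂ euthanasia, in fresh saline containing 5 mM glucose and 2 mM pyruvate. This is the decisive check, and nearly all carotid cells should respond.
4. Score flow and 100 nM acetylcholine separately.

**Prevention:** Make CO₂ routine. Allow a barbiturate only once that particular product matches CO₂ on flow responses in a few animals.

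**Limits:** The effect is known from one laboratory's rat carotids. In other vessels, rely on step 3 before assigning blame.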